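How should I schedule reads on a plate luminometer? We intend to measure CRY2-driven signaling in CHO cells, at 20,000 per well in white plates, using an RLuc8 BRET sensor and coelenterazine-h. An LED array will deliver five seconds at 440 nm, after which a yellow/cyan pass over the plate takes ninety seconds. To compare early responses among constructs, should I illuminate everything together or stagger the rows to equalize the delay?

Either schedule exposes the chemistry that generates your reading to the treatment being tested. When that chemistry responds on its own account, its response gets attributed to the pathway. Soil scientists face this when added sugar reduces the carbon dioxide coming from old organic matter: decay seems slower, though microbes may simply be respiring something else.

In your wells, the vulnerable step is luminescence. Under the microscope, HeLa cells with RLuc8 and coelenterazine-h lose cyan emission after a few seconds at 440 nm, so their ratio rises and recovers within two minutes. Excited substrate may be responsible. If that carries over to your plates, simultaneous illumination will favor whichever constructs are read first. Staggering will spread false activation evenly, making it harder to spot.

So settle the wavelength first. Fit 490 nm LEDs with a filter that removes their 440 nm tail, and try a single 100 ms flash at about 55 µW/cm², measured at the wells. CRY2 still responds this far from its peak, but verify your dose by imaging recruitment of a red-tagged fusion. Put illuminated wells containing sensor and substrate, without CRY2, at both ends of the read order. When both stay at baseline, stagger the rows so that real responses are compared at equal delays.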